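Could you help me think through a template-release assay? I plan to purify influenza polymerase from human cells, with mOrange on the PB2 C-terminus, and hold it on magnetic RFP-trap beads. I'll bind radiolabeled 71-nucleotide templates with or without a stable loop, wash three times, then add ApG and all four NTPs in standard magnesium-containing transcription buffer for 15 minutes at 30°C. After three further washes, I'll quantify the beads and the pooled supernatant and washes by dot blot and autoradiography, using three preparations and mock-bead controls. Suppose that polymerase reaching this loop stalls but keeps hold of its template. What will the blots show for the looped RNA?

Bead-release assays rely on an enzyme that remains active when tethered and holds its template through washing. One concern is that mOrange or immobilization could inactivate influenza polymerase, leaving RNA bound without being copied. However, the PB2 C-terminus tolerates fluorescent and affinity tags, and tethering through the tag leaves the PB1 active site accessible. Wholesale inactivation is unlikely, and a gel of ApG-primed products would confirm activity.

The method also assumes that finishing a template frees it. That is less secure here, because this polymerase grips the 5′ promoter tightly and can retain or recapture copied RNA. This could raise retention of the unlooped control, but it would not move stalled RNA into the supernatant.

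Under the stated supposition, the looped RNA will give a strong bead spot and a weak spot for the pooled supernatant and washes, after correction for the fractions loaded. Mock beads should retain little. The unlooped RNA may look similar, so retention alone would not demonstrate stalling. That conclusion needs greater NTP-dependent release of the control or a shortened product ending near the loop.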